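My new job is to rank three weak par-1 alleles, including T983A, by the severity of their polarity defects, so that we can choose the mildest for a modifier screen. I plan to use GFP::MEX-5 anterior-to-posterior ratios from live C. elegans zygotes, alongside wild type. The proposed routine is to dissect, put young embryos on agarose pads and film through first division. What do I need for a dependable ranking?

A quick ranking could mistake a response to my preparation for allele strength. T983A can read inconsistently under compression, and I can't predict which way its rank might move. Its gradient also fades in mitosis, so I'll score only pronuclear meeting.

I'll first mount T983A and wild type before or during migration, each on plain pads or with spacers thicker than an embryo, and compare averages and scatter. If squeezing upsets polarization in progress, the disturbance should be limited to pads. If early handling or time outside the worm is responsible, young embryos should show it on both mounts.

If the trouble is confined to that early period, polarizing in the mother should help. That means checking in brightfield the moment the coverslip lands, and keeping only zygotes whose maternal pronucleus is already approaching or just meeting the paternal one. Merely counting two pronuclei won't do. Younger or unclear ones get dropped before I see GFP.

For the other two alleles this is just an inexpensive precaution. I'll plan on late mounting for all four strains, and try spacers if pads affect late embryos too.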